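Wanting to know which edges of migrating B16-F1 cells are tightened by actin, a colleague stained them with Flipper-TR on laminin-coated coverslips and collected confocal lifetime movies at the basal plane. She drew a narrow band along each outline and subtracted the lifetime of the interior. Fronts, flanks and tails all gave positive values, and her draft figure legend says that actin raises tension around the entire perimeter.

The legend does not follow. Membrane stuck to glass reads about 0.25 ns below free membrane, which enters the slice at the outline. Even still or retracting edges therefore carry an actin-independent rim 1–2 µm wide. She should plot lifetime against inward distance for each edge type and subtract the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Lacking those, she should discard the outer 2 µm. Protrusive tension shows as a roughly linear decline continuing over about 10 µm.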